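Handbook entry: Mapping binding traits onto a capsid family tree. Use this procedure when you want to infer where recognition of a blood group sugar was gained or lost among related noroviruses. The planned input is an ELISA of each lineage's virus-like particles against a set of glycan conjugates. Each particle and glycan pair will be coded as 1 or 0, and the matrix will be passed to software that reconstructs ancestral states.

Settle the zeros first, because a missed ligand can become a false evolutionary loss.

1. Screen every lineage on both albumin and polyacrylamide conjugates. Canine norovirus particles can bind a glycan on the first and miss it on the second. For other lineages, assume neither equivalence nor a better carrier.
2. When the two disagree, look at unrelated glycans on the positive carrier. If those are blank, code a 1 and name the conjugate, because binding to the carrier alone is excluded.
3. Retest negatives with incubations at 4°C. In a few experiments, cooling reveals weak binding of canine norovirus particles that is absent at 37°C. Keep cold hits in a separate column, since the warm negative may be correct.
4. Cross-check each lineage on phenotyped saliva coated at 1:1,000. Its natural mixtures can support a pattern, although they cannot name the ligand.
5. Define 0 as "no binding detected" with the listed conjugates and temperatures. Run the reconstruction on this matrix, and describe inferred losses as losses of detectable binding under those conditions.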